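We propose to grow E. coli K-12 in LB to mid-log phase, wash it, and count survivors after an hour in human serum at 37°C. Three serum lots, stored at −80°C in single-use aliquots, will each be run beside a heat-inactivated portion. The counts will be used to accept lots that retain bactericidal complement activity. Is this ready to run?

Repeated thawing is the usual worry with complement, but your single-use aliquots dispose of it.

I also paused at the single growth medium, since cells bring the effects of earlier feeding into a challenge. That misleads when a culture represents organisms that have lived differently. A probiotic E. coli can die in serum after LB yet multiply after glucose minimal medium, so LB alone can overstate the safety of cells leaving the gut.

Here, however, the verdict concerns the serum. The bacteria are only an indicator, and LB-grown K-12 is a dependably sensitive one. If a lot kills it and the heated portion doesn't, that lot has the activity you want. Go ahead with LB as written, divide one culture among all the tubes, and accept lots that show clear, heat-labile killing.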